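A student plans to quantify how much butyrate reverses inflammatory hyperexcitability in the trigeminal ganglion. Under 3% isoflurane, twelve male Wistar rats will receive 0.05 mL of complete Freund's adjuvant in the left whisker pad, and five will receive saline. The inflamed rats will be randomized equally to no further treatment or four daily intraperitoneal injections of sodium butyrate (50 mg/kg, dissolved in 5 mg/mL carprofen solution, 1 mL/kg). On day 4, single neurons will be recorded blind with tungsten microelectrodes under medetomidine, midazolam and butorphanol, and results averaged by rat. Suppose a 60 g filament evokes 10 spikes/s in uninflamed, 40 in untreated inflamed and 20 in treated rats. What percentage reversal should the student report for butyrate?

Let's start with the arithmetic. Inflammation adds 30 spikes/s and treatment removes 20, so we get (40 − 20)/(40 − 10), or 67%. But the electrode only reports firing, and anything that reduces sensitization in the whisker pad will lower it.

So what else do the treated rats receive? A 5 mg/mL carprofen solution at 1 mL/kg delivers 5 mg/kg daily, a full analgesic dose of an anti-inflammatory drug in rats. It inhibits cyclooxygenase, reducing the prostaglandins that sensitize these endings after adjuvant. The untreated rats get none. If butyrate did nothing at all, four days of carprofen could plausibly take us from 40 to 20 by itself.

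We might also wonder about the injected fluid and handling, which the untreated group lacks. However, roughly 0.3 mL of fluid and brief restraint are unlikely to halve primary afferent firing recorded under anaesthesia. That is a minor mismatch beside the carprofen, and a saline-injected control would leave the main problem untouched.

The student therefore cannot report any percentage for butyrate. The 67% belongs to butyrate plus carprofen, and butyrate's share could be anywhere from none to nearly all. Since the work is still being planned, we should dissolve butyrate in saline and give inflamed controls matching saline injections. If carprofen is required for welfare, we give it identically to both inflamed groups. Butyrate's additional reversal of the remaining hyperexcitability is then 100 × (carprofen alone − combination)/(carprofen alone − uninflamed), ideally with carprofen given to the uninflamed rats too.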